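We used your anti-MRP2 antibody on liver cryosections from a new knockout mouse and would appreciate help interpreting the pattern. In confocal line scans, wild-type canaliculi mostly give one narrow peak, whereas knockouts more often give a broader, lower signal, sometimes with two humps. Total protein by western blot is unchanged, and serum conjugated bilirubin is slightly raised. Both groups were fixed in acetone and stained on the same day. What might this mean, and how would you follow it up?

My best bet is partial retrieval of MRP2 into pericanalicular vesicles, which fits unchanged total protein and raised conjugated bilirubin. However, dilated canaliculi also give two humps, because their opposing membranes become resolvable.

To distinguish these, co-stain for ZO-1 and an apical marker such as CD13. MRP2 spreading beyond both suggests retrieval, whereas all three widening together suggests dilation. Score perpendicular scans blind in four or five mice per genotype, comparing canaliculi of similar width. Where ZO-1 gives two equally bright peaks, divide MRP2 in 0.5 µm windows on them by nearby cytoplasmic signal. Retrieval should lower this ratio. Omit the center, where dimness may just be open lumen.

If it looks like retrieval, stain for radixin, which anchors MRP2, and BSEP, to see whether the defect is selective. If it looks like dilation, check serum bile acids, alkaline phosphatase and histology for cholestasis. The two can coexist, and immunogold electron microscopy is the best way to settle an ambiguous result.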